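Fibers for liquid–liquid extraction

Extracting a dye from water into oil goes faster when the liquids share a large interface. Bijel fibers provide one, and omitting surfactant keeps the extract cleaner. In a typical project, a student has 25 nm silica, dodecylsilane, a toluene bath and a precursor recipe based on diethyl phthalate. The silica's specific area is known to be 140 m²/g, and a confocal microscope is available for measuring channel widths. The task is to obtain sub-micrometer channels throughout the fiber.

Channel width in these fibers depends strongly on the pH of the last water the particles were in, because its effect on their charge persists in 2-propanol. Acid-grafted silica remains near pH 3 after three water washes. Used in that state, it tends to give channels on the order of ten micrometers. Raising it to pH 7–8 makes them roughly ten times narrower.

Begin by finding the moles of silane. Multiply the desired functionalization by the silica mass, specific area and silanol density, and divide by Avogadro's number. With 4 silanols/nm², this silica needs 0.12 mmol/g for 13%. Carry out the reaction at 70 °C in ethanol, water and acetic acid, and follow it with three rounds of centrifugation and redispersion in water.

The decisive step comes next. Add 0.1 M NaOH gradually, letting the meter determine when you have reached pH 7–8. Silica dissolves above pH 10, so approach slowly. Only then exchange into 2-propanol by two rounds of centrifugation, finishing at 30–40 wt% solids.

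Make a near-critical precursor whose liquids are about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Include 16 wt% particles and extrude into toluene. Try several pairings of grafting and pH, starting from 13% at pH 8 and 17% at pH 7, since each shifts the other's optimum.

Contact angles cannot reliably identify a good batch, as they change little with pH. Look instead for a modestly more negative electrophoretic mobility in 2-propanol, with particles still near their primary size. Image the entire radius, since a fine skin may cover a coarse interior.

Why ionization accompanies refinement is unsettled, and simple adsorption barriers predict the reverse. More charge may therefore not always help. If the extraction calls for another oil, screen the pairings again, and test separately before applying this to surfactant-assisted or thermally quenched bijels.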